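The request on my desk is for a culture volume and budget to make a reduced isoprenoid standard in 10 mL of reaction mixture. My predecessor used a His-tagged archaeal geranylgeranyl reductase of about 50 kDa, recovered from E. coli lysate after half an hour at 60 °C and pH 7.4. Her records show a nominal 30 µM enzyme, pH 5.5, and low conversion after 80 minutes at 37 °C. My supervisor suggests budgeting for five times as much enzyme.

Before multiplying anything, I need to know whether that 30 µM stayed in solution. Heat-enriched reductase can look fine at pH 7.4 and mostly precipitate at pH 5.5. If so, I would be paying to grow more sediment. Support for this is only qualitative, so I will incubate some old stock under the reaction conditions for 80 minutes, spin it, and run both fractions on a gel.

I will base the budget on unheated, affinity-purified protein. Clarified lysate goes onto cobalt resin, gets a neutral wash, and comes off in a small volume of 10 mM phosphate, 50 mM NaCl and 25 mM EDTA at pH 7.4, where recovery is better than in acid. I will add the pH 5.5 succinate only when mixing the reaction, then check the actual pH.

I need 30 × 10 × 50 / 1000 = 15 mg. At roughly 0.15 mg per mL of well-optimized autoinduction culture, that means about 100 mL, plus a margin. A small batch must first pass the same spin test and turn over a known substrate. Its conversion of our precursor will set the final budget.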